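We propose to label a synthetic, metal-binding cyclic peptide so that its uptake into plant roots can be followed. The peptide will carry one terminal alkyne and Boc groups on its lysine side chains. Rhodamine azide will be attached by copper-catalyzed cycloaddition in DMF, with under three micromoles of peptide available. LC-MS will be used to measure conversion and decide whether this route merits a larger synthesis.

The first coupling will include 2,2′-bipyridine as a copper ligand. Protecting the amines is not enough to ensure a reaction: Boc-protected propargyl caspofungin can form no triazole with fluorescein azide in the absence of ligand, while coupling well in its presence. That benefit is known with copper(I) iodide in DMF on a few micromoles. It is unproven for our peptide and dye, and it varies between laboratories, so we will adopt the recipe as our starting point and test its effect directly.

The principal reaction will contain 2.4 micromoles of peptide and 4.8 micromoles of rhodamine azide in a final 300 microliters of DMF, giving 8 mM alkyne. We will add 0.48 micromoles of copper(I) iodide, 0.48 micromoles of bipyridine and 0.96 micromoles of sodium ascorbate. These catalyst amounts are working estimates.

A reference reaction will be started simultaneously at one tenth of that scale, with 0.24 micromoles of peptide in 30 microliters. It will share the same stocks, concentrations and temperature, and will differ only in containing no bipyridine.

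Both will be stirred at room temperature away from light and sampled at two and four hours. Samples will be diluted identically and analyzed promptly. We will identify the triazole by its expected mass and compare product and remaining alkyne between the reactions. Should both be slow, we will repeat the pair on a small scale for two hours at 60°C, as the need for heating is an open question.

Higher conversion with bipyridine will be reported as a benefit of the ligand on this substrate. It will not be presented as proof that the peptide sequesters copper, and the peptide's metal binding will not be taken to predict the outcome.

A poor ligand-free result alone will not count against the route. If both reactions couple equally well, the simpler mixture will be acceptable. If the bipyridine reaction couples well and outperforms the reference, we will specify bipyridine for the larger synthesis.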